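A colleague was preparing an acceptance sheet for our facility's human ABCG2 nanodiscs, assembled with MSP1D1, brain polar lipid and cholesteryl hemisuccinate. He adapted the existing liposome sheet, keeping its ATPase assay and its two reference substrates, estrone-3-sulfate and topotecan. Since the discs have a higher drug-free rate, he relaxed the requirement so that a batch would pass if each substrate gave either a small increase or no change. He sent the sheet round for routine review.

The sheet could reject good discs. It should predict topotecan below the drug-free rate and estrone-3-sulfate above it, although both stimulate in liposomes.

The reason follows from v = (1 − f) × v_empty + f × v_loaded, an approximation in which f is the fraction cycling with drug bound. Nanodiscs raise the empty rate. Once it exceeds a substrate's loaded rate, adding that substrate lowers activity. Hydrolysis requires the nucleotide-binding domains to close, squeezing the drug cavity, and the bulkier topotecan probably slows this movement. Estrone-3-sulfate still stimulates, so the high baseline should not be treated as a maximum.

The procedure should read as follows.

1. Take expected directions from the same compound in the same membrane system.
2. On one preparation, measure vehicle, topotecan, estrone-3-sulfate and a known inhibitor such as Ko143. Start at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM substrate.
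3. Run a concentration series to establish the size of each effect. Confirm its direction in an independent reconstitution before fixing acceptance limits.
4. Repeat the panel in proteoliposomes, recording absolute rates alongside fold changes. Discs slowed by topotecan may still hydrolyze faster than liposomes stimulated by it.
5. Before labeling any compound a substrate or pure inhibitor, measure its transport directly. Competition with a labeled substrate does not prove that it moves. Nor does hydrolysis give flux, since roughly twenty ATP can be spent per molecule carried.

The sheet should also acknowledge that the evidence for reversal is limited. Lipid and sterol differences may contribute alongside the scaffold, and slower closure is an inference from structures. Size is not a validated predictor for other compounds. Finally, these criteria should not be copied to ABCB1, whose looser coupling can allow hydrolysis to continue with an inhibitor bound.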